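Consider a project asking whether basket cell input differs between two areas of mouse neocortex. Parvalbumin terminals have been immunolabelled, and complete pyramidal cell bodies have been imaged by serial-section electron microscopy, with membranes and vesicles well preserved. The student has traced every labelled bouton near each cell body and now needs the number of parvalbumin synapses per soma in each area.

Most people would first follow each labelled bouton through the series and count those forming a symmetric synapse with the soma. That is the right approach here.

Undercounting arises in fluorescence work when a contact must show gephyrin to qualify. Roughly 20–35% of inhibitory synapses on pyramidal somata can lack detectable gephyrin, and smaller boutons are lost preferentially. Findings vary among laboratories, so anyone using that marker should check it against receptors or ultrastructure in their own material.

These images show the junction itself, and gephyrin detection plays no part in the decision. With the cortical area concealed, accept a bouton when it has vesicles clustered at the presynaptic membrane, a defined cleft and a thin postsynaptic specialisation on the traced soma. Confirm these features in adjacent sections, and reject boutons that merely touch. Count each bouton once, noting multiple junctions separately.

Report counts per soma and per unit surface area, and compare the two areas within each animal. No extra receptor stain or correction factor is needed.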